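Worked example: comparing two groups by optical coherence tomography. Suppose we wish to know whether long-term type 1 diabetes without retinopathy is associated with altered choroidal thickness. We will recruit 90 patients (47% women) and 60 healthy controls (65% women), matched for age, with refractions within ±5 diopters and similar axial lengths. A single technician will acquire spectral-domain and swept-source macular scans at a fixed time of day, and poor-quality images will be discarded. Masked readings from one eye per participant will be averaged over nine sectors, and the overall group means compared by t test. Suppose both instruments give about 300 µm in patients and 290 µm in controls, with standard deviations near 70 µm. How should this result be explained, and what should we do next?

The 10 µm difference must first be set against its uncertainty. The standard error is 70 × √(1/90 + 1/60), or about 11.7 µm, giving t ≈ 0.86, p ≈ 0.4 and a 95% confidence interval of roughly −13 to +33 µm. Agreement between instruments adds little protection against sampling variation, because both measured the same people.

The groups also differ in sex, an imbalance that affects both instruments alike. Men tend to have somewhat thicker choroids, and their share is 18 percentage points higher among patients. A rough sex difference of 20 to 40 µm would contribute 4 to 7 µm. This could account for part of the observed gap, but concealing significant thinning would require a sex difference of about 180 µm, which is implausible.

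The result shows no detectable association between diabetes and mean macular choroidal thickness, and the small excess needs no biological explanation. The next step is to report the difference with its interval, alongside a regression adjusted for sex, age and axial length, which will probably leave the conclusion unchanged. Modest differences remain possible, and detecting a true 10 µm difference with 80% power would take roughly 770 people per group.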